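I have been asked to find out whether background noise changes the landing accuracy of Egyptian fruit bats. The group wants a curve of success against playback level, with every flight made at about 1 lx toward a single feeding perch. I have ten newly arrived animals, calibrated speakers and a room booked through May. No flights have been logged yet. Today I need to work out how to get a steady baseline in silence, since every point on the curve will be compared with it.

My baseline requires bats that know where the perch is. If I teach them at 1 lx, few may ever qualify, leaving nothing for noise to disrupt. Limited evidence suggests that this species can use a familiar location in light too dim for learning it easily.

I will therefore teach the task at about 28 lx until each bat lands on 80% of flights for two days running. Then I will dim the unchanged room to 1 lx and require that score again. Playback starts for each animal only after its second pass.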